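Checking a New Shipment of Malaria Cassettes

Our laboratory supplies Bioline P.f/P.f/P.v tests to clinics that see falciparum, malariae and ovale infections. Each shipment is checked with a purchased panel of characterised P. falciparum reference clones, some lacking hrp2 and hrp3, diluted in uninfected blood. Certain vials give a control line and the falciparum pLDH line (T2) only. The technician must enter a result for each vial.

Most people would score these vials as falciparum detected, and here that is correct.

1. Confirm the material from its label. In patient blood, T2 alone is coded as species unresolved, since malariae and ovale can trigger it. This panel contains neither.
2. Record T2 alone as falciparum detected, HRP2 negative, and compare it with the panel key. Further species testing would add nothing.
3. Apply this reading only to the panel, which cannot reveal cross-reaction. Findings on that vary by laboratory, so check clinic specimens against PCR separately.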